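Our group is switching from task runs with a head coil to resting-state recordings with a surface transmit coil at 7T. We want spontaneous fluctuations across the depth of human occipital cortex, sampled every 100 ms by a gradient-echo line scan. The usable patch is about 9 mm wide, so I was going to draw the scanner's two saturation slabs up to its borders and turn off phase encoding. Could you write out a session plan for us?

The main change is to choose the gap from a measured profile. In human gradient-echo imaging at 7T, two vendor slabs leave a line wider than the space drawn between them. Without phase encoding, fluctuations from that extra cortex are summed with the ones you want. The excess varies enough that some set-ups give 7–9 mm with a +4 mm gap while others need overlap, so another site's setting won't settle yours.

1. Position the line perpendicular to the cortex. Shim and adjust transmit voltage at the patch itself, especially as a surface coil's field falls with distance.

2. Set the gap to +9 mm or slightly more. Beginning with overlap could throw away signal that you had no need to lose.

3. Acquire phase-encoded FLASH with and without saturation, using 0.39 × 0.39 × 3 mm voxels, TE 25 ms, TR 250 ms and a 15° flip angle.

4. Average ten central profiles across the line. Measure the full width at half maximum, the leakage outside that width, and the centre signal as a fraction of its unsaturated value.

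5. Expect the first width to exceed 9 mm. Step the gap down and repeat the measurement. Each reduction costs signal within the line, so continue into overlap only while enough remains to detect resting fluctuations.

6. Check SAR at your functional TR and inspect the saturated image for residual fat, which would also be summed into the line.

7. Log the gap, measured width, leakage and retained signal.

Four custom saturation bands are the option for lines near 4 mm. They need pulse programming and roughly triple SAR, which would work against your 100 ms sampling, and your patch does not call for them. Keep the vendor slabs, stop at the largest gap that measures about 9 mm, and disable phase encoding for the resting runs.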